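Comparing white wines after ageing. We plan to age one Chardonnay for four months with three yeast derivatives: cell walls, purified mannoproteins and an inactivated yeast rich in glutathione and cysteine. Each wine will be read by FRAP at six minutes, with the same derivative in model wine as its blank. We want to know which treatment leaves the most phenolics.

One derivative supplies free thiols. In prepared mixtures, two moles of small thiol per mole of phenol roughly double the FRAP signal, and an extreme pairing approaches fivefold, possibly through thiol addition to quinones and redox cycling. The thiol alone can read almost nothing, so the planned blanks cannot remove the excess.

1. Read wine, cysteine at the expected thiol level, and both together at matching final concentrations, since wine need not behave like a prepared mixture. Abandon plain FRAP if the combination exceeds the sum by more than about 10%.
2. In that event, measure each wine's free thiol, which sets the masking dose.
3. Add 2.5 moles of mercury(II) acetate per mole of thiol before the reagent, because the excess needs free thiol. More causes turbidity. Mercury is highly toxic, so collect everything as hazardous waste.
4. Repeat the spike with masking to confirm that it works in wine.

CUPRAC would suit a question about total capacity. Ours concerns phenolics, so if any wine fails step 1, rank all three on confirmed masked readings.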